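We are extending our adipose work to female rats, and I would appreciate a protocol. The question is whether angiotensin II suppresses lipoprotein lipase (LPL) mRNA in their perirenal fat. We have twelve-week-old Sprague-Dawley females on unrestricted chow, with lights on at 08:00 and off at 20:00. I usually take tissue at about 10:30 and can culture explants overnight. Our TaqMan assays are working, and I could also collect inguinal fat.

The most useful change is to move collection to 14:00, six hours after lights-on. In males, feeding alone does not ensure a response. Perirenal fat is sensitive at the middle and end of the light phase, but suppression can be missing at lights-on or mid-dark, apparently following the supply of phospholipase C β4 (PLCβ4). Your usual hour is untested and near an insensitive time, so a negative result would be ambiguous. The evidence is sparse and confined to males, which makes a pilot necessary.

1. Assign females to collection at 08:00 or 14:00, recording estrous stage and balancing it where possible.
2. Provide food and water right up to euthanasia, including in holding cages. An overnight fast can erase the response even at a favorable hour.
3. Start at the assigned time, take later animals soon afterward, and log each time. Dissect promptly and freeze a piece of every pad.
4. Divide each rat's perirenal fat between vehicle and 1 µM angiotensin II for 16 hours, with identical preincubation. This reference dose is far above circulating levels. Culture any inguinal fat separately, because its LPL can rise instead.
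5. Calculate ΔCt = LPL Ct − reference Ct, followed by ΔΔCt = treated ΔCt − vehicle ΔCt for each rat. Fold change equals 2^(−ΔΔCt), so a ΔΔCt of 1 means a halving.
6. Test the difference in ΔΔCt between collection times directly, and use the spread among rats to set the size of your main experiment.
7. If suppression is missing, review your time and feeding records and measure PLCβ4 protein in the frozen pieces. Treat fresh explants with 10-100 nM phorbol myristate acetate, which bypasses PLCβ4 and should lower LPL if the downstream pathway is intact.

Females may have a different window, so try another hour, such as 20:00, before concluding that they do not respond.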